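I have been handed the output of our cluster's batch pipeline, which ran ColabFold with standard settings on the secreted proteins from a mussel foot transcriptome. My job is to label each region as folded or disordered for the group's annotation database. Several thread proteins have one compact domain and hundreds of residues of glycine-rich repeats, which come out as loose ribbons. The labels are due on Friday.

AlphaFold2 leans on the sequences aligned at each position, and ColabFold's default MMseqs2 search can leave low-complexity repeats almost bare. Those ribbons may therefore reflect the search. Before labelling them, I will count non-gap sequences per residue. Where the repeats are shallow, I will search them unmasked with Jackhmmer against UniRef90, small BFD and MGnify, which can find hundreds of times more sequences, and predict again. The evidence for this is limited, so I must confirm that depth rises. Any recurring fold gets labelled as an alignment-dependent candidate.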